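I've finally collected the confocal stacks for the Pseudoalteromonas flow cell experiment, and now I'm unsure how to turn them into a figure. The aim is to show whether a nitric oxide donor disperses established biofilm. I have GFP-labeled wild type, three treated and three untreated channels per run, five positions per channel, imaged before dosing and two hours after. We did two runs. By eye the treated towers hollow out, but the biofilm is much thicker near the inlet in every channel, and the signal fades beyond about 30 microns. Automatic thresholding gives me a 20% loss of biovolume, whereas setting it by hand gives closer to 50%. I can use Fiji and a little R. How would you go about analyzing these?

I'd measure each position's change from its own baseline, using only the bottom 25 to 30 microns. Pairing largely handles the inlet gradient, and cropping avoids counting faded signal as loss. If you didn't revisit exact fields, match by distance from the inlet.

- In Fiji, apply identical background subtraction and a 1 pixel median filter. Derive one Otsu threshold per run from the predose stacks and hold it fixed, assuming unchanged acquisition settings. Recalculating per stack can hide loss, while manual thresholds invite bias.
- Calculate biovolume per area, then repeat with thresholds 20% higher and lower to check that the effect survives.
- Quantify hollowing as the empty fraction within each tower's outline at a fixed height, say 15 microns. BiofilmQ is better if you want this in 3D.
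- Average the log after/before ratios within each channel, giving six replicates per group, and fit `lm(log_ratio ~ treatment + run)` in R.

For the figure, show matched before and after slices with side views, scale bars and identical contrast. Alongside, plot percentage change per channel, colored by run, and state the depth analyzed.

Dark centers can also reflect dim GFP, so check that the cavities are new and rarer in controls. In a third run, add an endpoint red nucleic acid stain and effluent counts to confirm that cells actually leave.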